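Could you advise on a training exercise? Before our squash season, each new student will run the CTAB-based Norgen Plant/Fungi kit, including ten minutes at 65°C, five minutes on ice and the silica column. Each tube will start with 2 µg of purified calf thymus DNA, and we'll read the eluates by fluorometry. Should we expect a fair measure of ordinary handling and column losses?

Your protocol includes an aggressive step ahead of a capture step, and that arrangement can lower the final return if the first creates trouble for the second. This kit offers a real example. Young squash leaves yield about three times as much DNA when lysed at room temperature as at 65°C, possibly because heat dissolves mucilage that interferes with binding. A student could be blamed for a loss caused by the protocol.

Whatever its exact mechanism, though, that penalty depends on the tissue, and it disappears or reverses with some species. Your tubes contain already purified DNA, so there is no leaf material for the heat to act on.

You can therefore read the results in the ordinary way. Keep the 65°C incubation, multiply each concentration by its eluate volume, and divide by the 2 µg input. Expect less than complete recovery, as with any column, and attribute the shortfall to routine transfer, binding and elution losses.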